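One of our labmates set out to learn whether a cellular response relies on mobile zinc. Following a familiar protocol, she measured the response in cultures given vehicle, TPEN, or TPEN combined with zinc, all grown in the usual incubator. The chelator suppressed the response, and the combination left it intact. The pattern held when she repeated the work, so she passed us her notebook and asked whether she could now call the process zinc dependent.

She should run PSP-2, a membrane-permeant chelator selective for Cu(I), and its 1:1 Cu(I)-loaded form beside vehicle and TPEN, using doses the cells tolerate. Where oxygen is available, TPEN can take even tightly held Cu(I) and retain it as Cu(II). Zinc loading prevents this as well, so her rescue cannot name the metal.

Suppression by PSP-2 that disappears with copper loading implicates copper and leaves zinc unproven. If only TPEN works although PSP-2 measurably depletes copper, zinc becomes likelier, but she still needs zinc imaging or transporter manipulation to confirm it.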